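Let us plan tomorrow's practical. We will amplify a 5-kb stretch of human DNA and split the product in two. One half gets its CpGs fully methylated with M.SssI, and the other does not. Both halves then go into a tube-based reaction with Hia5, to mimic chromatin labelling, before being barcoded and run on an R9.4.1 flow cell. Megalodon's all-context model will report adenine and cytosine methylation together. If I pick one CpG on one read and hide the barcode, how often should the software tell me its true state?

You might say nearly always, and without the Hia5 you would be right. With it, expect something not much better than a coin toss. Hia5 adds N6-methyladenine, or 6mA, which shifts the current through the pore and spoils this model's CpG calls. Being able to report both marks does not protect it.

Give the same reads to nanopolish or nanoHiMe and you lose only a little accuracy. Nanopolish does not even model 6mA. Perhaps hidden Markov models, which those two use, cope with unfamiliar signals better than neural networks do, or perhaps this one Megalodon model has a weakness.

You may also hear that Megalodon agrees well with bisulfite data on antibody-labelled human cell DNA. It does, though less well than nanoHiMe, but those are levels averaged over reads, and averages can hide errors on single molecules.

So tomorrow we will call CpGs with nanopolish. Score a log-likelihood ratio of 1.5 or more as methylated, score −1.5 or less as unmethylated, and leave everything between uncalled.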